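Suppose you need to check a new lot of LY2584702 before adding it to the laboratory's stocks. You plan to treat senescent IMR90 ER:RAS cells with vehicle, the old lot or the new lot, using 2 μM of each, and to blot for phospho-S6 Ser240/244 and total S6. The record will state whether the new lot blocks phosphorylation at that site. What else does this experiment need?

It needs only ordinary replication. You would get into trouble if you used this blot to predict inflammation, because in these cells the compound suppresses phospho-S6 while leaving most IL1A and IL1B expression intact. But look at what goes into the record. The claim concerns phosphorylation, which is exactly what you are measuring, and phospho-S6 is a good indicator that this drug is acting.

So keep your exposures in the linear range, divide phospho-S6 by total S6, and compare with vehicle. If the new lot suppresses the signal as the old one does, accept it.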